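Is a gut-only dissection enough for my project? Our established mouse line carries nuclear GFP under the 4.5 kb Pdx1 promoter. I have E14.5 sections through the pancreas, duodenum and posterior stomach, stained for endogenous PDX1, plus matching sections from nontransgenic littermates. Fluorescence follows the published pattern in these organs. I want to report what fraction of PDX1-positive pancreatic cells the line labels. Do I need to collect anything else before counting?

What you have is enough, so go ahead and count.

A wider dissection becomes important when this promoter drives something that keeps progenitors from maturing. With FGF10, for instance, weak early activity in the lung can become lasting expression, apparently because the factor preserves the cells that make it. Secretion then spreads the effect. For that construct you would examine each lung lobe separately.

Your cargo is nuclear GFP. It stays inside the cell and supplies no growth or maintenance signal, so that feedback is absent. This doesn't prove that every other organ is GFP-negative, but your claim concerns only the pancreas.

Image both genotypes with identical settings, and set the GFP threshold on nontransgenic pancreas. Choose evenly spaced sections through the organ, mark PDX1-positive nuclei with the GFP channel hidden, and then score them for GFP. For each embryo, divide the double-positive count by the total PDX1-positive count. Report the mean and spread across embryos, and state that the figure applies to E14.5.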